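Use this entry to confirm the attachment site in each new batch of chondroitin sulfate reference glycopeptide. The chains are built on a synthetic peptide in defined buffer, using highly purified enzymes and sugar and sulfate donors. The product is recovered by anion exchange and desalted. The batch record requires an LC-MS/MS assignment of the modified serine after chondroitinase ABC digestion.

Nucleic acids co-enriched from culture medium can inhibit chondroitinase and leave octasaccharide remnants. This defined synthesis supplies no such DNA or RNA, so nuclease treatment is unnecessary.

1. Add chondroitinase ABC directly and incubate overnight at 37 °C, because the uninhibited enzyme should trim the chains to hexasaccharides.
2. Search serine for 993.2809 Da, plus 79.9568 Da per sulfate, because complete digestion leaves these masses.
3. Inspect the peptide fragments before signing the record, because precursor mass alone does not locate the attachment site.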